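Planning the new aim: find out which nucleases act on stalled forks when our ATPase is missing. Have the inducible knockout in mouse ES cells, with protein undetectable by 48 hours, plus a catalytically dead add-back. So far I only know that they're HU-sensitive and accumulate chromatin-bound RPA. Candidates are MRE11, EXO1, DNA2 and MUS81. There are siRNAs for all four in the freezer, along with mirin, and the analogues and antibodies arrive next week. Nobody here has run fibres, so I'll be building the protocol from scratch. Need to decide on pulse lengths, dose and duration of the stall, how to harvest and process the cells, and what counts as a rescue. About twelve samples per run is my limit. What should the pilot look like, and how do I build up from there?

I'll first establish whether these forks degrade, since HU sensitivity and RPA accumulation could also reflect uncoupling. The pilot is eight samples: uninduced, knockout and BRCA2-depleted cells, each with and without HU, plus the last two with HU and 50 µM mirin.

At 48 hours, I'll pulse with 25 µM CldU then 250 µM IdU for 20 minutes each, wash warm, and give 4 mM HU for three hours, trying five if the BRCA2 control barely shortens. Untreated samples get harvested straight after IdU.

I'll trypsinise to single cells, resuspend in cold PBS at a million per ml, and lyse 2 µl on a slide for eight minutes with 7 µl of 0.5% SDS, 200 mM Tris pH 7.4 and 50 mM EDTA. Then I'll tilt, dry, fix in 3:1 methanol:acetic acid, denature for an hour in 2.5 M HCl and stain. Spreading needs practice on spare cells first.

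If IdU/CldU ratios fall (150 tracts each, scored blind), the next twelve samples are control siRNA, the four nuclease siRNAs and mirin, in HU-treated uninduced and knockout cells. Rescue means a return towards the uninduced ratio in three experiments, with knockdown confirmed and untreated ratios unchanged. Partial rescues call for paired knockdowns, and the dead add-back needs a wild-type partner.

If only the BRCA2 control shortens, one surviving nascent strand could be hiding degradation. I'll repeat, treating permeabilised uninduced and knockout cells with S1 nuclease (20 U/ml, 30 minutes, 37°C) or buffer before spreading. S1 removes that strand but also cuts gaps, so I'll check any shortening with mirin and non-denaturing staining for nascent IdU. A MUS81 rescue gets S1 too, since its loss may leave that strand uncut.

If tracts still hold, I'll turn to fork restart and neutral comets for MUS81-dependent breaks.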